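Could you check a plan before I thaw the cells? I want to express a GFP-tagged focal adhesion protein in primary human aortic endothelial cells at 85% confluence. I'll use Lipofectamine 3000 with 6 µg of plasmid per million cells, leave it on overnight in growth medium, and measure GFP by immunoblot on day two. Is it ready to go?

I'd revise it. You're giving live cells a long exposure to something foreign shortly before relying on their normal activity. Handling of that sort draws a reaction, and survival and useful function tend to suffer. Electrophysiologists meet this in BeHAPe cells, a human line whose membranes bulge after routine pipetting, probably owing to an unintended mutation, so that electrodes won't seal.

In your dish, overnight complexes can kill cells, and the survivors probably sense the cytosolic DNA and suppress its expression. You could get an almost empty lane and condemn a sound plasmid.

Gentler handling is only part of the answer, because innate DNA sensing appears to limit expression too. Use 2.5 µg DNA per million cells, and add 5 µM MRT67307, which inhibits TBK1 and IKKε, right before the complexes. Rinse after four hours, or sooner if the cells look stressed, since the drug doesn't prevent that toxicity. Refeed with complete medium containing another 5 µM. This typically lifts expression four- to fivefold. Withdraw the drug at about 24 hours, and blot at 48.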